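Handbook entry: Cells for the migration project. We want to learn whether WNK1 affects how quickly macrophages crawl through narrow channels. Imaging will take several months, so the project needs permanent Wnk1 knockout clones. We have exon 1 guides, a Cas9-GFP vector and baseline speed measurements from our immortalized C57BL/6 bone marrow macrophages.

1. Switch to immortalized macrophages lacking NLRP3, ASC or caspase-1. WNK1 restrains the NLRP3 inflammasome, so wild-type cells that lose it probably die during cloning, although that death is inferred.
2. Edit and screen 30–40 clones, because only about one in five will be null. Verify by sequencing and immunoblot.
3. Remeasure baseline speeds in control clones from the new parent, so that backgrounds match.
4. If the project requires an intact inflammasome, expand floxed Wnk1 CreERT2 macrophages and add 4-hydroxytamoxifen for 48 hours just before imaging. Nulls then never have to survive cloning.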